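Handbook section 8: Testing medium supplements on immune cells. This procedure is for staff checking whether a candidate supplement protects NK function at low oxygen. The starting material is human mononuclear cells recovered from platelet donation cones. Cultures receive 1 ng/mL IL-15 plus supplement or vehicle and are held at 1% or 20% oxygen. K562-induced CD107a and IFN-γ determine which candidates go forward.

1. Leave the cells unsorted, because enriched NK cultures show little suppression to rescue.
2. Challenge on day 3. By day 7, even untreated hypoxic cells look rescued: CD107a matches controls and IFN-γ exceeds them, seemingly because dividing controls lose output.
3. Divide background-corrected responses at 1% by those at 20%. Inspect both, because a supplement that weakens controls also improves the ratio.
4. Confirm candidates by target death, because killing stays impaired after degranulation equalizes.
5. First try both days with vehicle alone, because the timing has limited support and may differ for cone cells.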